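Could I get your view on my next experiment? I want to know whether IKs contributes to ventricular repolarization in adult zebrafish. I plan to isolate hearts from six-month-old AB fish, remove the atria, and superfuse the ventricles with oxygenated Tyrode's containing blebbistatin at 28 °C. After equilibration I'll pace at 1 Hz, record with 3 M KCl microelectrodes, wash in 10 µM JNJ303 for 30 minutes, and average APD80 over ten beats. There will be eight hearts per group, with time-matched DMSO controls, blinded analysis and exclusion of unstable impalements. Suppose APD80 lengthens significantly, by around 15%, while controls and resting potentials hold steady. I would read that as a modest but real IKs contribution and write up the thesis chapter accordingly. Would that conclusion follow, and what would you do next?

A 15% prolongation would be roughly 30 to 45 ms on an action potential lasting 200 to 300 ms, which is readily measurable. Time-matched controls address rundown and solvent effects, blebbistatin is common to both groups, and stable resting potentials argue against deteriorating impalements or substantial IK1 block. Pacing removes rate changes as an explanation. Although 1 Hz is slow for zebrafish at 28 °C, that would tend to understate IKs. The drug effect would therefore probably be real, leaving the question of which channel produced it.

JNJ303 blocks mammalian IKs with half-maximal inhibition at roughly 60 nM, so 10 µM is about 150 times that concentration. Its selectivity is finite, and half-block of mammalian IKr occurs at around 10 µM or somewhat higher. With simple binding, 1 µM would block over 90% of IKs and under 10% of IKr. Raising it to 10 µM adds only a few percentage points of IKs block while potentially removing a third to a half of IKr.

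That imbalance matters because IKr dominates repolarization in the zebrafish ventricle. Partial inhibition could plausibly produce the entire 15% with no IKs contribution, while leaving resting potentials and vehicle controls steady. Limited tissue penetration might lower the effective concentration, but surface cells superfused for 30 minutes cannot be assumed to be protected. Zebrafish channels may also differ in sensitivity, particularly if their KCNE1 content is low, so mammalian potencies cannot settle the attribution either way.

The conclusion would not yet follow, and there is a substantial risk of mistaking IKr block for IKs. Two changes are warranted before writing the chapter. Replace the single dose with a series from about 0.1 to 10 µM, and confirm any effect with an unrelated blocker such as HMR 1556 at a selective concentration. Prolongation that levels off by about 1 µM and is reproduced by the second drug would support IKs fairly strongly, whereas an effect appearing only near 10 µM would favour off-target block.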